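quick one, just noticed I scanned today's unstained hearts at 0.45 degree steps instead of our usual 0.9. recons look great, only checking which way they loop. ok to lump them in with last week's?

Yes, lump them in. Over a full turn you've simply collected 800 projections instead of 400, which may give slightly cleaner reconstructions but has no effect on which way a heart loops. There's no need to rescan or drop any frames, so just note the step size and switch it back before the next run.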